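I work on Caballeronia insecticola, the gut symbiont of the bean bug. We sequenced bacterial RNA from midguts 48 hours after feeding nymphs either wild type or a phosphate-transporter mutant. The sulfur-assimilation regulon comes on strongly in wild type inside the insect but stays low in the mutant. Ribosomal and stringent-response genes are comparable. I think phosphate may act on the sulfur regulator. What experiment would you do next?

Such profiles arise either when one regulator stays off or when cells become unable to induce genes at all. Your unchanged markers fit both, because they measure relative abundance. I would put an unrelated inducible fluorescent reporter in both strains, check it in broth, and induce it inside separate nymphs soon after entry and at 48 hours. Include vehicle controls, a second label for counting, and viable counts. Compare responding fractions with time-matched wild type. Living mutants that alone lose their early response are quiescent. Pursue the sulfur regulator if the late response survives.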